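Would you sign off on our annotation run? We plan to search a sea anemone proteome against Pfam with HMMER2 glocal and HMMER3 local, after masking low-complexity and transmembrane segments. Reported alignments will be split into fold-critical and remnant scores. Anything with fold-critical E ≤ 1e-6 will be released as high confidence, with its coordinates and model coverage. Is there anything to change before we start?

Most reviewers would ask about spurious matches to repetitive or membrane-spanning sequence, which your masking already addresses.

My question concerns awarding one confidence label, at one value, to the output of two different procedures. Each has its own statistics and discards different candidates before you see them. The errors left by one can look far more convincing than those left by the other, so even a severe threshold may offer uneven protection.

In your run, expect 1e-6 to admit around 1% of the wrong-superfamily hits that HMMER2 reports, but around 10% of those that HMMER3 reports. The reason isn't settled, although HMMER3's preference for prefiltered, high-scoring fragments probably contributes. Users would assume that "high confidence" meant one standard, when a reported false hit from HMMER3 was about ten times as likely to earn it.

I'd sign off once each program has its own calibrated cutoff. For 1% passing, HMMER2 may stay near 1e-6, while HMMER3 should need about 1e-9, a thousand times stricter. Support for those exact values is slim, so put SCOP sequences through your pipeline, masking included. Link each superfamily to all its Pfam models, take hits to other models as negatives, and locate the fold-critical E-value that passes 1% for each program. Check errors and sensitivity on superfamilies kept out of that calculation. In the release, state both cutoffs with the negative counts, and explain that 1% is the share of reported false hits that pass, which differs from the share of released annotations that are wrong.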